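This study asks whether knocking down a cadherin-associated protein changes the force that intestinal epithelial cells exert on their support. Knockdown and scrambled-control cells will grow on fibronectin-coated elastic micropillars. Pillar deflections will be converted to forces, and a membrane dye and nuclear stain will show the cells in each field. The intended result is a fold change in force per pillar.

Both groups will be measured at about 80% coverage and as closed sheets. Control traction can drop severalfold at closure while perturbed cells stay level, so even a perfectly matched comparison could change sign with the coverage chosen.

All four conditions will run together, on two or three arrays each, in at least three independent experiments. Seeding will be adjusted to keep culture time and knockdown duration equal. Nearly closed fields will never be pooled with closed ones.

We will calculate root mean square force, F, over cell-covered pillars and average by array, then by experiment. For each state, E = ln(F_knockdown / F_control). The primary estimate is E_closed − E_80%, with a confidence interval across experiments.

Plots of absolute force against coverage and cell density will show which group changes. If controls fall while knockdown cells stay flat, with a narrow interval and above noise, we will report loss of the closure-associated drop. That alone would not establish greater contractility. Support for this pattern is limited and comes from gels, so we will not presume it occurs here.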